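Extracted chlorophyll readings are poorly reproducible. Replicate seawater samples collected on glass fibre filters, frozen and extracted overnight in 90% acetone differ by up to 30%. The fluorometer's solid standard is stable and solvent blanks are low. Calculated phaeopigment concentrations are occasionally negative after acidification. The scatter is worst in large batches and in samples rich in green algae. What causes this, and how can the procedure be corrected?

The likeliest cause is incomplete extraction, because many green algae resist soaking in acetone. Grind filters in cold 90% acetone under dim light, steep for a fixed 18 to 24 hours at 4°C in darkness, and centrifuge. To confirm, re-extract some used filters: recovering more than about 5% extra indicates a problem. If grinding is impractical, methanol extracts better but needs its own calibration.

The batch effect suggests that extracts are warming, evaporating or fading while waiting. Work in groups of about ten, capped, dark and equilibrated to room temperature. Read aliquots of one pooled extract at the start and end to reveal changes that the solid standard cannot.

Negative phaeopigment means the sample's before-to-after acid ratio exceeds the calibration value, so remeasure that ratio with pure chlorophyll a. Standardise acidification at about 0.003 M HCl final concentration, mix, and wait 90 seconds, confirming that the reading has settled. Rinse the cuvette thoroughly, since acid carryover lowers the next result. Small negatives are expected when phaeopigment is near zero.

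Chlorophyll b from green algae also interferes, lowering apparent chlorophyll a and inflating phaeopigment. If you only need chlorophyll a, the Welschmeyer non-acidification method, with the appropriate optical filters, largely avoids this. Should scatter persist, mix bottles before subsampling and keep the filtration vacuum below about 20 kPa.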